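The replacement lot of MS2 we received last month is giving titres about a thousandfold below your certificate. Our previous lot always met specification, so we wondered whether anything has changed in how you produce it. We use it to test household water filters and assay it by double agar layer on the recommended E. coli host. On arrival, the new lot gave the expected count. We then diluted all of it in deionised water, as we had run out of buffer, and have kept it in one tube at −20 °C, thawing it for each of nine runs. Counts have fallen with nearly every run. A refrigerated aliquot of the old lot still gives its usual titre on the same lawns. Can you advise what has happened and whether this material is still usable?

The loss most likely comes from repeated freezing and thawing in deionised water, which leaves MS2 without protective salts, buffering or cryoprotectant. The correct count on arrival argues against a production problem, and your old lot shows that the host and assay are working.

We would not use this material for further filter tests. Its titre is unstable, it may be too dilute to demonstrate your required log reduction, and damaged or clumped particles could overstate removal. Adding buffer will not restore it. Your nine runs may still be usable where you measured the influent each time and it met your protocol's minimum, but repeat any that fell short or support a formal claim.

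For now, use the refrigerated old lot while you obtain a replacement. If your protocol allows, you can also grow and titre fresh stock from it on your usual host.

Keep the next lot concentrated, with a working portion at 4 °C and reserves in single-use aliquots at −80 °C with 15 to 20% glycerol. Dilute only what you need on the day, in sterile PBS or SM buffer. If you run out again, tryptic soy broth is suitable for holding stock, provided carryover into the challenge water is minimal. Should a properly stored aliquot also decline, please send us the lot number and counts.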